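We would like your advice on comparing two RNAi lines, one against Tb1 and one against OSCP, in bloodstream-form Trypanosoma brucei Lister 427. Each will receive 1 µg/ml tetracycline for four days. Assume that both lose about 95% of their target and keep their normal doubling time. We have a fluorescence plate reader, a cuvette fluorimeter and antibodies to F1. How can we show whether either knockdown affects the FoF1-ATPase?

Strong Tb1 or OSCP knockdowns that still grow become at least ten times more sensitive to the ADP/ATP carrier inhibitor carboxyatractyloside, but only about twice as sensitive to oligomycin. Build your comparison on carboxyatractyloside.

Plate induced and uninduced cells at 500 per well in 200 µl, covering 0.98 to 4000 µM and including drug-free wells. Add parental cells with and without tetracycline. After 72 hours, add 20 µl of 125 µg/ml resazurin, and read 24 hours later. For each line, divide the uninduced IC50 by the induced IC50.

Carrier protein also declines by about half, and the larger shift could reflect either carrier or ATPase loss. Blot for the carrier, and probe blue native blots with your F1 antibodies.

For function, put cells in 2 ml of assay buffer with 5 µM safranin O and 4 µM digitonin, then add 1 mM ATP. Expect weaker polarization after knockdown, a signal that depends on both enzyme and carrier.

Conclude that a line has lost ATPase when its native blot shows fewer monomers and dimers and more free F1.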